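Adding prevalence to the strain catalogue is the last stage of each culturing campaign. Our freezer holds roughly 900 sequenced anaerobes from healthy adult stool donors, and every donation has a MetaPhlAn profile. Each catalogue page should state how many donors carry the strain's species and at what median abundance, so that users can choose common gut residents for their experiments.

1. Assign tentative species-level genome bins (SGBs) with FastANI against centroids from the profiles' release, requiring over 94% identity and 30% aligned fraction. This groups strains for testing.

2. Take all unassigned genomes and three to five random members of every bin, an untested starting number. Strong matches count too: MetaPhlAn relies on markers and can report an entire bin under another SGB, making its prevalence wrong.

3. Simulate tenfold reads per genome at the donors' read length, and profile each set with identical software, database and settings. This reveals the row each strain feeds. Multiple substantial hits suggest contamination or ambiguous markers.

4. Compare labels. Keep agreements, rename the whole bin when its tested members share one alternative, and test and resolve every member of mixed bins. Catalogue labels must match the profiles.

5. Rescue unassigned genomes with their profiler label, excluding only those both tools miss.

6. Store both labels and the choice, and join with group suffixes intact so no rows are lost.

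7. Review commonly cultured bins with zero prevalence. Write "unknown" if their own reads escape detection.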